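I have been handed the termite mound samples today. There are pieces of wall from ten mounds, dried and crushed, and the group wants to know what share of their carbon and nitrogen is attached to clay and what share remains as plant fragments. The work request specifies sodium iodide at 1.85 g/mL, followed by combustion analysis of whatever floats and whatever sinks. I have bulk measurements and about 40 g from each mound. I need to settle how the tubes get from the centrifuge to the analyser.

My instinct is to wash the pellets clean, but I should resist it. The clay will be full of sodium. Once fresh water lowers the salt level, it will probably disperse and let organic matter dissolve, and a faster spin will not bring that back. With topsoil, I would expect three washes to take something like a tenth of the total carbon, all of it missing from the very pool we care about. I do not know the figure for mound walls, though one spare portion washed beside an unwashed one would give me an idea.

So the iodide stays in, which means I must run the powder for C and N first. I will use it for every sample and calibrate the sonicator in it.

After the last separation, I will pipette off all I can and nudge each pellet into a tared dish. Any water I use goes into the dish too. I will dry at about 50 °C until the mass stops changing, weigh, and grind the entire cake so that the salt is evenly mixed. Iodide takes up moisture, so the powders belong in a desiccator. The floating fragments get their normal rinse.

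I need to test for carbonate. If there is any, I will acid-fumigate weighed subsamples in the hood, because iodine can come off. I must also discuss halogen trapping with the operator before booking.

Does the salt spoil the arithmetic? It lowers the concentration and raises the mass by the same factor. I therefore take measured C × cake mass including salt / starting dry wall mass, and the same for N.

Finally, I will calculate recovery as 100 × summed pools / bulk content. Nitrogen often comes back well short with iodide regardless of washing, so I will flag those shares as uncertain.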